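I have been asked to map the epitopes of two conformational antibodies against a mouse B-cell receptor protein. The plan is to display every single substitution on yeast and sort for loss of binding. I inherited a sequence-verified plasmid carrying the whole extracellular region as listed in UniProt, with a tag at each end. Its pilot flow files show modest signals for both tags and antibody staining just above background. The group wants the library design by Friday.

Most people would order the library on this plasmid and turn up the detector gain. But I cannot measure loss of binding from a parent that hardly binds, and substitutions that merely change display could swamp the map.

The two dim tags make me question the boundaries. UniProt's extracellular region describes topology and may run past the fold. A short hydrophobic stretch beside the membrane, like a retained native signal peptide, can strongly lower both tags and almost erase conformational binding. The probable cause is aggregation and retention of the whole fusion, which would explain why even the first tag suffers. The evidence comes from one protein and the mechanism is untested, so I need my own comparison.

First, I will check both ends against the predicted structure and flag hydrophobic residues outside it. Exon junctions give me candidate cuts. Structural cysteines and any segment needed for the fold or the epitopes must stay. Any native signal peptide goes, since the vector has one.

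Second, I will build versions with and without each suspect segment and induce them independently three times.

Third, I will set voltages on a separate, well-displayed control and stain for the N-terminal tag, the C-terminal tag and both antibodies.

Fourth, I will divide each geometric mean by the trimmed construct's value. Two low tag ratios mean poorer display, and still lower antibody ratios suggest poorer folding too. Losing only the C-terminal tag suggests truncation.

Fifth, I will heat cells for ten minutes at about 45 to 75 °C, cool them, and confirm that binding falls.

The version with the best binding and display becomes the library parent. If it displays well but still binds weakly, I will first mutagenize it at about three nucleotide changes per gene and sort for binding relative to display. Hits will need an independent antibody, a heat curve and size-exclusion chromatography of soluble protein.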